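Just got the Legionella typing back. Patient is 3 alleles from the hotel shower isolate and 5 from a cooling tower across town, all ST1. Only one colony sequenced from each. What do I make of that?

Both remain plausible sources, and 3 versus 5 alleles is too small a gap to choose between them. ST1 is widespread and so uniform that unconnected sites can be this close. Single colonies also miss the diversity within each system.

Exposure history will help most. If the patient stayed at the hotel in the 2 to 14 days before onset, it becomes the favourite. Check their movements against the tower too, and look for other cases near either.

Ask the lab to keep the plates and sequence five to ten colonies per site, plus more from the patient if available. Request SNP analysis with recombination removed and unrelated local ST1 isolates included, though even that may not separate them. Meanwhile, get both systems resampled and treated through public health without waiting for typing.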